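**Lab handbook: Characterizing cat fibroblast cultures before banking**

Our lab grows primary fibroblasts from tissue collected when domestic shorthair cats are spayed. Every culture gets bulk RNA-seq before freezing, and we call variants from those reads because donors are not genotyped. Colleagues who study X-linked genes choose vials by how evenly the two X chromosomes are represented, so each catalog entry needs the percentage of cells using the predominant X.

Enter a percentage only after two autosomes from the same library prove balanced. Library-wide imbalance, as could follow mixing cultures, can imitate skew across the whole X.

1. Correct mapping bias and discard SNPs averaging outside 0.40–0.60 reference fraction across cultures, because alignment can favor one allele.
2. Keep each gene's deepest SNP with ten reads per allele, to limit noise.
3. Mask pseudoautosomal and escape regions, because both copies are expressed there.
4. Fold reference fractions, x = max(r, 1 − r), since phase is unknown. Fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) to ten or more SNPs by maximum likelihood, with μ within 0.5–1.
5. Treat the two autosomes nearest the X in size identically, so their estimates are comparable. Check that our usual baseline is 0.50–0.60, as the cutoff is empirical.
6. **Fail the library when either reaches 0.60**, because even a precise X value may then have another cause.
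7. Otherwise, record the X's 100μ as approximate. If heterozygous X sites are scarce, genotype DNA, because near-total skew hides them.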